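Stain the liver line IHH for catalase and you see tidy dots, just as healthy peroxisomes should give. Yet these cells lack the receptor for a second import route, and several enzymes never get inside. A stock can pass its everyday test and be broken somewhere nobody looks.

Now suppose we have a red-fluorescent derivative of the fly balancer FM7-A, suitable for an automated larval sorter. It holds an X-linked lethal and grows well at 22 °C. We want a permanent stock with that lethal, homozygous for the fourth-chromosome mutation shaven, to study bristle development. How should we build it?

Notice that we would be asking an established tool to do something new. Holding a lethal is our catalase stain: reassuring, but silent about the fourth chromosome, our second import route. A hidden dependence there would block the stock, and we might blame an interaction with shaven.

The parent balancer has just such a dependence. FM7-A is a translocation, with its essential X tip and rDNA on an unmarked fourth. Give its males two marked fourths and they die. We should suspect the derivative too.

So cross its females to homozygous shaven males, and backcross the balancer daughters. An intact balancer should give shaven in about half the balancer sons, and the translocation in essentially none. Unless it passes, rebalance over a fluorescent FM7c first, and only then make shaven homozygous.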